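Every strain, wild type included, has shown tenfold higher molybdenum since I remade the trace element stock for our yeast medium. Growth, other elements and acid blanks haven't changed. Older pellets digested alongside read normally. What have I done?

You've most likely put about ten times too much molybdate in the new stock. Normal blanks and old pellets clear the digestion and instrument, and yeast can tolerate that excess without growing differently.

Check your notes and the bottle for these causes, in order:

1. A decimal or dilution slipped, such as weighing 200 mg for 20 mg or skipping a tenfold intermediate dilution.

2. You used ammonium heptamolybdate instead of sodium molybdate. At equal molarity it supplies seven times the molybdenum, although equal mass gives only about 1.4 times as much.

3. The old stock was too weak and the new one is correct.

To settle it, dilute both stocks identically, measure molybdenum and compare each with the recipe. For scale, standard yeast nitrogen base contains 0.2 mg/L sodium molybdate, or roughly 80 to 90 µg/L molybdenum. If both stocks are right, test the finished medium and any other new ingredients. At that point, check the medium's iron and copper too. A shortage of either can raise molybdenum in budding yeast, though it is unlikely to explain a tenfold rise.

If the new stock is high, remake it, pipetting molybdate from a separate concentrated solution to avoid weighing a few milligrams. Grow wild type with the replacement to confirm, and rinse well after high samples because molybdenum can carry over.

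Repeat any cultures where molybdenum matters. Comparisons of other elements within the affected batch are probably still usable.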